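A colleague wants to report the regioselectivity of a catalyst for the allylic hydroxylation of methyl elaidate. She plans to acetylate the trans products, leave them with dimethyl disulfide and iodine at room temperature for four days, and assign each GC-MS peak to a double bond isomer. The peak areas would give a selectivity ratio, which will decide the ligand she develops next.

The acetate sits directly beside a trans double bond. Under these conditions, some such monoenes give chiefly two isomeric mono(methylthio) thioethers rather than a bis adduct, so even a perfectly selective catalyst could look unselective. Such a pair establishes only which three carbons make up the allylic unit.

She should hydrogenate a separate aliquot and locate the oxygen by GC-MS of the derivatised chains. The double bond then belongs to the unit's other two carbons. The ligand choice should wait for those assignments, and the thioether ratio should be dropped as a measure of selectivity.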